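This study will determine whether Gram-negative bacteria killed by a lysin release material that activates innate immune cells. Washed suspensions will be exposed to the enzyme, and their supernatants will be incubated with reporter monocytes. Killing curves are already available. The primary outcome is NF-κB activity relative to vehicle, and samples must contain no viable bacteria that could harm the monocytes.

The primary analysis will use unfiltered supernatant, because sterilizing membranes can eliminate the response, possibly by retaining lysin-bound aggregates. A preparation will qualify when 100 µL, plated with the lysin neutralized, yields no colonies after at least overnight incubation at 37°C. Failures will be remade with stronger treatment.

As this loss is not established across enzymes, a matched 0.22 µm filtrate will serve as a secondary comparison. Where activation is clear and within the linear range, we will report the proportion removed as (unfiltered fold − filtered fold) / (unfiltered fold − 1).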